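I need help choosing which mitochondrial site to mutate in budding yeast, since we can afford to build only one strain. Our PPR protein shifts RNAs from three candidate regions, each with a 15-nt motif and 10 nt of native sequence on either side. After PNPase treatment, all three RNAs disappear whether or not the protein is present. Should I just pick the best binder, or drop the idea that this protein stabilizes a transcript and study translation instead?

Hold off on both choices, because these digests cannot yet exclude any site. Your downstream flanks give PNPase room to engage, after which it may push the protein off and consume the motif. About 8 nt can apparently be enough.

1. Reorder each RNA so that it stops 0–1 nt after the motif, with a 3′ hydroxyl. This is the change that matters most. Keep 0–2 nt upstream and include any longer native version of the motif. Allow roughly one nucleotide per repeat, bearing in mind that searches miss some fungal repeats.

2. Start with trace labelled RNA and about 1 µg protein in 15 µL, held on ice for 20 minutes. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with magnesium and phosphate at 2 mM each.

3. Divide the remaining full-length signal by the signal in a protein-only lane, which allows for contaminating nucleases. Protection may be partial, and you should not expect a shorter product.

4. Require that the RNA is degraded with BSA in place of your protein, that survival increases with protein dose, and that a nonbinder of similar length and composition is unprotected. Gel shift any redesigned RNA that fails before discarding its site.

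5. To help position the mutation, map a protected candidate using yeast Dis3 and a separate RNA with about 9 nt upstream and 12 nt downstream. The product should span the upstream flank, the site and another 3–5 nt.

Build your strain around a site that passes these controls. Protection in a tube demonstrates binding, so you will still need the strain to test stabilization in cells.

The tail effect rests on qualitative evidence from one protein, displacement is inferred, and other groups have had mixed results. Run your old RNAs beside the new ones to see whether it applies here.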